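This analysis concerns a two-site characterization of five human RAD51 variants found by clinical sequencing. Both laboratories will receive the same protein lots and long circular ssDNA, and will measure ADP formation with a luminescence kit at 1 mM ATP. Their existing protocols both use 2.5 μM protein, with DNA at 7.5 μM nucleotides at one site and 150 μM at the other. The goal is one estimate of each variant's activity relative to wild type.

A simple average across sites could make impaired variants appear normal. The protocols supply 3 and 60 nucleotides per protomer, and wild-type RAD51 hydrolysis declines once ssDNA exceeds its optimum. Normalizing to wild type will not correct this, because variants may decline by different proportions. A deficit approaching twofold could vanish.

Both sites will therefore measure initial rates for every protein at 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer in a common buffer. The primary comparison will be made at the shared peak, expected near 7.5 μM nucleotides. That position has been established under few conditions, so the curves will determine it. Measurements at high DNA will not be pooled with peak measurements.

Peak location will be the secondary outcome. A shift toward higher DNA will trigger protein requantification, an independent binding assay and presentation of the full curve. An unshifted, lower peak will count against a binding explanation.

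Absolute rates will accompany all ratios. Conclusions about strand exchange will require a separate assay.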